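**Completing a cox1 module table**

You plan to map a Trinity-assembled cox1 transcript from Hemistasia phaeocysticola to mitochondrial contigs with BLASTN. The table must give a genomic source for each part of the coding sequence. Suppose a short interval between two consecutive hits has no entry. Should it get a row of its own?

**Likely cause:** The interval may be a neighbouring module's edited end. BLASTN scores clustered A-to-I and C-to-U edits as mismatches, so a missing hit does not establish a new module.

**Action:** Run both adjacent alignments on into their genomic flanks, in the transcript's direction. Permit genome-to-cDNA changes of A to G and C to T, plus up to about 50 Ts after the upstream module. Score many shuffled flanks likewise. Lengthen an existing row only if its flank clearly outperforms them. Otherwise, mark the interval unassigned and search all contigs and raw DNA reads under those rules.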